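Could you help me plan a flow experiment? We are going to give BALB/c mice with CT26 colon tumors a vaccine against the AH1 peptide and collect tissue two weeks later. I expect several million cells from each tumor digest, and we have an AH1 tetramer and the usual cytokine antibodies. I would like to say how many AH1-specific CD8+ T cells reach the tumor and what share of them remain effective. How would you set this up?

Count the cells by both tetramer and intracellular IFN-γ, and assess their quality within the responding population. In B16-F10 melanomas after DCT vaccination, tetramer detects fewer specific cells than IFN-γ staining, so dividing one count by the other makes impaired cells appear healthy. That gap isn't established for your system, but you have enough cells to run both.

1. Take blood and spleen from each mouse, and perfuse before removing the tumor. Spleen is worth having because, in the melanoma model, even blood responders make less cytokine than splenic ones.

2. Divide each suspension into a tetramer aliquot, a peptide aliquot and a no-peptide aliquot, reserving cells for a titration.

3. As a starting protocol, stimulate with 1 µg/mL AH1 for five hours, adding brefeldin A after the first hour. Have the CD107a antibody present during the incubation, and treat the no-peptide aliquot identically apart from the peptide.

4. Stain for viability, CD3 and CD8, then for intracellular IFN-γ and TNF-α. Let the gates take in CD3-low and CD8-low cells, since stimulation can dim both markers.

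5. Subtract the no-peptide IFN-γ frequency from the stimulated frequency, and express both assays in the same units, such as cells per gram.

6. Within the IFN-γ-positive gate, compare IFN-γ intensity and the percentages positive for TNF-α and CD107a across the three tissues.

7. Stimulate the reserved cells with tenfold peptide dilutions. Divide each background-subtracted response by that sample's response at 1 µg/mL, and confirm that the curve levels off. A curve shifted toward higher concentrations means lower sensitivity.

Publish the two counts together even if tetramer comes out equal or higher, because the assays can miss different cells. Call the tumor responders impaired if they fall behind the reference tissues in steps 6 and 7, and report preserved function among responders if they keep pace.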